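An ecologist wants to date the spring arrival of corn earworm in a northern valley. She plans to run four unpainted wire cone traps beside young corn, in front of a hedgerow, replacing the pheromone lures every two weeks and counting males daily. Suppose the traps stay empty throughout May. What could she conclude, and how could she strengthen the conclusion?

Model answer: She would be inferring absence from a detector that animals must find for themselves. When searching involves sight as well as odor, an inconspicuous detector misses some searchers, and at low density a few misses can turn a small count into zero.

Gray wire in front of dark foliage is inconspicuous. Empty traps would argue against a large flight, but sparse early migrants could pass unrecorded, making her arrival date too late.

Earworm males appear to use brightness contrast at night, so she should wrap cones and collectors in white or yellow cheesecloth, keeping entrances and funnels open and clear of leaves. White wrapping raises catches by an unpredictable amount, sometimes less than double. She should measure the local gain by pairing each wrapped trap with an identically baited bare one, swapping them nightly, and comparing catch shares once moths are flying. Even with wrapped traps, she should report the date as first detection.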